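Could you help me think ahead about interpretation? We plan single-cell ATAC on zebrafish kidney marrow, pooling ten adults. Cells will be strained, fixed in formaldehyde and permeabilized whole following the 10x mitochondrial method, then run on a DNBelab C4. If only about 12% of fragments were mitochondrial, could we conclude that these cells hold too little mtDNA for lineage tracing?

Losing mitochondria during nuclei isolation would be most people's first thought, but you are keeping the cells whole.

You would, though, be reading abundance from a recovery rate, using a preparation designed for other equipment. A library counts only molecules that can be copied, so a treatment that hinders copying can pass for biological scarcity.

On C4, formaldehyde gives figures like yours even in cell lines with plentiful mtDNA, possibly because crosslinks obstruct the polymerase. I can only suspect the same in zebrafish, but you might abandon a workable project.

Try cold methanol before concluding anything. In cell lines on C4, it raises the share to over 60% and improves transcription start site enrichment. Split one suspension, and fix half in 1 mL of precooled absolute methanol for 10 minutes on ice, followed by a cold PBS wash. Permeabilize and sequence both halves alike. If formaldehyde is responsible, the methanol half should give a much larger share, and you should adopt it.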